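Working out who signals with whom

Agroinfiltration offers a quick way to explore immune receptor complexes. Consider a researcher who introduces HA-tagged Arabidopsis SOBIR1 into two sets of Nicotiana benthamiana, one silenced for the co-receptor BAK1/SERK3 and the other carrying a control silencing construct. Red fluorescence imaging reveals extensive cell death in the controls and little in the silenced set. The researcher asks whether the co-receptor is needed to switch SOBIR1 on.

The images cannot settle this, because silencing also reduces the amount of SOBIR1. The direction is surprising, given that autoactive receptors often accumulate better once their kinase is disabled. A partner, however, can sustain accumulation independently of catalysis. Stabilisation remains unproven, and other receptor pairs may differ, so always compare immunoprecipitates from equal total protein, collected roughly 40 hours after infiltration.

A more informative design uses dominant-negative co-receptors in unsilenced leaves. Deliver SOBIR1 with a neutral construct, wild-type BAK1, or untagged BAK1 carrying D416N or C408Y. Use a starting OD600 of 0.5 for each, plus P19 at 1, and adjust until SOBIR1 accumulates evenly across treatments.

Next, immunoprecipitate the receptor and stain the gel successively with Pro-Q Diamond and Sypro Ruby. The Pro-Q/Sypro quotient measures phosphorylation per unit of protein. Express it as a percentage of the neutral control, with kinase-dead SOBIR1 marking background.

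When the variants yield a smaller quotient and less death than wild-type BAK1, a signalling requirement is supported, though it may be indirect. Testing them on Cf-4 with Avr4 extends the question to ligand-triggered immunity.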